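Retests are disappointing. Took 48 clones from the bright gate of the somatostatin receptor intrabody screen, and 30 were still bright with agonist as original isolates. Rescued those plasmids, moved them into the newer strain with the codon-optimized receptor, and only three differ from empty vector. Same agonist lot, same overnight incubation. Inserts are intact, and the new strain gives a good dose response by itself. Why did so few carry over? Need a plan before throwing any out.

My best bet is that many isolates were bright because of host mutations, which sorting enriches and plasmid rescue leaves behind. However, you also changed strains. An intrabody that stabilizes a poorly expressed receptor may brighten yeast by helping more of it reach the surface, even while competing with G protein. Codon optimization may have made that help redundant, or the new strain may already saturate at your dose. Less likely, some isolates carried several plasmids and you rescued a passenger.

1. Test all 30 original isolates with and without agonist. Brightness without agonist suggests a pathway mutation or a constitutively activating intrabody.
2. Put the rescued plasmids into fresh stocks of both strains, alongside empty vector. Test three transformants each at zero, roughly EC20, EC50 and saturating agonist, using each strain's own curve. This is the most informative experiment.
3. Cure several original isolates of the library plasmid, using 5-FOA only if it alone carries URA3. Any that stay bright have a host or receptor change.
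4. If curing removes the effect but retransformation doesn't restore it, sequence several more rescued colonies to find a second plasmid.

Activity only in the old strain, with a higher maximum and unchanged baseline, suggests an expression helper, so compare surface receptor with and without the intrabody. Such clones may still be good active-state binders, which you can check by looking for increased agonist affinity. Activity only at low doses means saturation hid a real hit.

Keep everything frozen and advance the three now. If the rest fail in both backgrounds, retransform pooled plasmids from the sort into fresh cells and sort again near EC20, with a counter-sort against brightness without agonist.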